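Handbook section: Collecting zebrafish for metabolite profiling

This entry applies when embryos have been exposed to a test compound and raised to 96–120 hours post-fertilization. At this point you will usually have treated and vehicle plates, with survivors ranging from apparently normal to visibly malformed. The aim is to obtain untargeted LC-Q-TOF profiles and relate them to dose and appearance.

1. Check filtered feature counts from one, two and ten larvae beforehand. One can match ten on a sensitive instrument, but not every laboratory finds this.
2. Unless singles clearly sacrifice coverage or required metabolites, allot one larva per tube, because pools blend metabolically different animals.
3. Record morphology before freezing, so that every profile has a phenotype.
4. Select 8–12 larvae per condition, both normal and malformed, to represent the range of responses.
5. Extract each in 500 µL of 80% isopropanol, which can give adequate signal without concentration.
6. Combine spare controls solely for quality control, where a uniform mixture is useful.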